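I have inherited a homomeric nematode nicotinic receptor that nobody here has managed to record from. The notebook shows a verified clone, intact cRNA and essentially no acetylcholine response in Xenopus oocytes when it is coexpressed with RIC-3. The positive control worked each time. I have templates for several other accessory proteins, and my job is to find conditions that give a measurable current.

I am tempted to inject everything, but helpers that work separately can cancel the current together, so a blank result would exclude nothing. I will keep receptor plus RIC-3 as my baseline and add NRA-2, NRA-4 and EMC-6 in three separate groups. Even the two NRA partners stay apart. I will compare responses on matching days through at least day three, looking for tens of nanoamperes. The evidence behind this is narrow, so my best group must repeat in fresh oocytes. Any combination must then outperform that single addition to stay.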